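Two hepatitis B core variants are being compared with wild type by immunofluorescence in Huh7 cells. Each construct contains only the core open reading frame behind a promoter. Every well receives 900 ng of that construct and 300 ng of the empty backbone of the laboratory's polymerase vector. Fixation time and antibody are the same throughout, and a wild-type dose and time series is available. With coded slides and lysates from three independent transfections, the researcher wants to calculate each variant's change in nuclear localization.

Score the existing slides and subtract the matched wild-type nuclear fraction from each variant's fraction.

To see why this suffices, consider what determines a cell's staining. Localization depends on the core variant, its abundance, the time since transfection and any partners that retain it. When polymerase is supplied to compensate for an altered overlapping gene, it can hold core in the cytoplasm, making a 1:3 mixture questionable. Here the 300 ng is empty backbone, and neither plasmid produces polymerase. That influence is absent, so the mixture can stay as it is.

Classify about 500 core-positive cells per sample. If N are mainly nuclear, C mainly cytoplasmic and M mixed, the nuclear fraction is f = N/(N + C + M). Wild type has its own nuclear fraction, which may be sizable early or at low expression. The change associated with the variant is therefore d = f(variant) − f(wild type).

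Calculate d within each transfection, then report the mean and spread of the three values. Blot the lysates to verify similar abundance, and support any shift by fractionation.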